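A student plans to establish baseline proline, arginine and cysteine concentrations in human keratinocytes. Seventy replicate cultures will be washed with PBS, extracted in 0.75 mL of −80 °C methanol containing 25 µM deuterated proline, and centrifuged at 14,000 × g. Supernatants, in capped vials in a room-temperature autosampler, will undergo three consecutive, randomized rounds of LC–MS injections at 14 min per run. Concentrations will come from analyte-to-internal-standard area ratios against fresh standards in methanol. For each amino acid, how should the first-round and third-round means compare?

Proline and arginine should give essentially the same means in both rounds, but cysteine should be lower in the third.

One round takes 70 × 14 minutes, or about 16 hours, so each vial's third injection comes on average 33 hours after its first, and the sequence lasts 49 hours. Proline and arginine are stable in methanol for that long. Capping limits evaporation, and any solvent loss concentrates analyte and internal standard equally, leaving their ratio unchanged.

Cysteine, however, has a free thiol that oxidises to cystine and mixed disulfides over hours to days at room temperature, and nothing in this extract protects it. Deuterated proline does not share that loss, and neither do fresh standards, so the calculated concentration falls by an amount that depends on oxygen, pH and trace metals. Randomisation only spreads the bias among samples, and even the first round may read low.

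For a reliable baseline, the student should alkylate thiols with N-ethylmaleimide at extraction, treat the standards identically, add labelled cysteine and cool the autosampler.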